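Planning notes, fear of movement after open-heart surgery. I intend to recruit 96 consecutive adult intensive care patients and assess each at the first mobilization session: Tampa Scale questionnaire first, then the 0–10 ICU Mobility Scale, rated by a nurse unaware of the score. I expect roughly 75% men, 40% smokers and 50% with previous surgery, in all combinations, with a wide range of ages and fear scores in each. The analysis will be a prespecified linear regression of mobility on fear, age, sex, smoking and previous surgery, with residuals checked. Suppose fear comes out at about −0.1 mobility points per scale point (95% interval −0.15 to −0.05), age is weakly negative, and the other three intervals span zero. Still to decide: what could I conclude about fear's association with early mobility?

Let's first check whether the model can support the estimate. We have 96 patients for five predictors, with fear varying widely across the subgroups, so overfitting or collinearity is unlikely to explain it. The mobility scale is ordinal, and heavy clustering at one level could distort a linear slope. With acceptable residuals, however, we can treat that slope as a reasonable average summary.

Pain or illness severity could also increase fear while reducing mobility. Either could account for a meaningful share of the slope, which limits a causal claim, but our question concerns association. Measuring fear first and keeping the nurse unaware also prevents the session from shaping the questionnaire, or the score from shaping the rating.

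We can conclude that greater fear is associated with lower mobility at first mobilization, after adjustment for age, sex, smoking and previous surgery. Ten more Tampa points correspond to about one point less mobility, with a 95% interval of 0.5 to 1.5 points less. The three intervals spanning zero neither undermine this finding nor show that those factors have no effect. Whether reducing fear would improve mobility remains a separate question.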